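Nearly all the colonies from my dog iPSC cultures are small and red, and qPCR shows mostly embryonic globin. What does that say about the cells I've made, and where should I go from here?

You have most likely made primitive erythroid progenitors, the equivalent of the first yolk sac wave. Small red colonies with embryonic globin are its classic signature, and it is the usual default for pluripotent cells. Your line can make blood, but you have no evidence yet of definitive progenitors.

The likeliest reason is that your early conditions favour primitive mesoderm. In human cultures, adding about 3 µM CHIR99021 and 6 µM SB431542 from roughly day 2 for 24 to 48 hours shifts the balance, because definitive specification needs Wnt signalling and low Activin signalling. Omit Activin A during that window. Dog timing may differ, so compare starts on days 1.5, 2 and 3 with an untreated control.

You may also be harvesting too late. In attached dog embryoid bodies switched to EPO-containing medium on day 6, CD34+ CD45+ progenitors appear around days 6 to 7 after plating and can vanish by day 9, while erythroid cells keep accumulating. Harvesting around day 7 may recover some macrophage and mixed colonies, though probably still primitive ones. The window may shift with the line or with CHIR and SB, so stain and plate daily on days 5 to 9, adding days 12 and 16 for treated cultures.

The third possibility is that your methylcellulose supports dog progenitors poorly, although that alone would not explain the globin. Plate dog marrow alongside, and if it also gives only small colonies, try canine SCF at 50 to 100 ng/mL with canine IL-3 and GM-CSF, keeping EPO at about 3 U/mL. Human IL-3 is unreliable across species.

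Score colonies 7 and 14 days after plating, and pick individual ones for qPCR, since pooling can hide a definitive minority. Dogs lack a distinct fetal haemoglobin, so look for adult beta globin overtaking embryonic globin, using marrow to validate the primers. Even that would not prove you have stem cells, and T cell potential on OP9-DLL4 is a stronger test of the definitive programme.

If the shift fails, sort CD34-positive cells at their peak in your time course and culture them on OP9 stroma, or try a second clone. If you only need to study a defect that is expressed in primitive red cells, your present cultures may already serve.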